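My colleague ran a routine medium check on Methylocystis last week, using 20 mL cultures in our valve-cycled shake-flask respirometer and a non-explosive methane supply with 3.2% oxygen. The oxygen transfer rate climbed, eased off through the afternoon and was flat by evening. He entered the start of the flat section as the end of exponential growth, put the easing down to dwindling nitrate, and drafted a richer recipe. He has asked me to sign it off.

Review: The curve does not yet justify changing the recipe. With so little oxygen in the feed, a bend lasting hours is expected even in sufficient medium. The familiar sharp corner belongs to air, where headspace oxygen hardly changes in relative terms. Here it can fall appreciably with each closure and drift downward as respiration builds, eroding the driving force for transfer. That is a likely explanation, though it rests on limited evidence and oxygen affinity may contribute too.

He should first correct the recorded time. Exponential growth ends where the logarithm of the transfer rate leaves its straight line against time, probably hours before his entry. Any growth rate should be refitted on that straight part. He should also open the raw oxygen trace and look for the dips and drift.

Next, he should run 10 and 20 mL fills, each with normal and increased nitrate. An earlier bend and lower plateau at 20 mL, unaffected by nitrate, would indicate oxygen transfer. A bend delayed by nitrate would support his recipe. Gas ratios alone cannot decide, since either shortage can raise oxygen consumption per methane.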